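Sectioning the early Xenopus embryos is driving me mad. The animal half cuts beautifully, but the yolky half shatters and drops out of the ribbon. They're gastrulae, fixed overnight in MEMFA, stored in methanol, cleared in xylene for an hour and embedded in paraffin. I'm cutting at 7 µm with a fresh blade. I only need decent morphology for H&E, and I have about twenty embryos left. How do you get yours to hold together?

Try soaking the block face first, since it costs no embryos. Yolk turns brittle when thoroughly dehydrated and cleared, and an hour in xylene is long for a gastrula.

1. For existing blocks, trim until the tissue is just exposed, then soak the face in water or 5 to 10% glycerol for 30 to 60 minutes. Cool it briefly on wet ice, blot, and cut slowly at 10 µm. Only the surface softens, so soak again when the crumbling returns, and try overnight for a stubborn block.
2. For embryos still in methanol, reduce the hardening. Give them two 10 minute changes of absolute ethanol, then two of about 5 minutes in xylene, stopping once they look translucent. Histo-Clear is gentler if you have it. Follow with 15 minutes in equal parts clearant and wax, then three 20 to 30 minute wax changes at no more than 60 °C.
3. Poor infiltration is less likely, but also makes yolk drop out. Hard, gritty yolk with fine parallel cracks points to overprocessing, whereas a soft, chalky or sunken center that smells of solvent means the wax hasn't penetrated. In that case, melt the block down and give it two more fresh wax changes, under gentle vacuum if possible. Use fresh absolute ethanol next time, since leftover water keeps wax out.

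Orient the embryo so that the blade meets the animal and vegetal halves side by side, and rotate the block if it still tears. Float sections only briefly at about 40 °C, collect them on charged slides and dry them overnight at 37 °C, because yolk also lifts during staining. Your overnight fixation is fine for H&E.

Test the new schedule on two or three embryos before committing the rest. If those still shatter, embed the remainder in glycol methacrylate, such as JB-4 or Technovit 7100, and cut at 3 to 5 µm with a glass or tungsten carbide knife. It holds yolk very well, though H&E needs longer staining times.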